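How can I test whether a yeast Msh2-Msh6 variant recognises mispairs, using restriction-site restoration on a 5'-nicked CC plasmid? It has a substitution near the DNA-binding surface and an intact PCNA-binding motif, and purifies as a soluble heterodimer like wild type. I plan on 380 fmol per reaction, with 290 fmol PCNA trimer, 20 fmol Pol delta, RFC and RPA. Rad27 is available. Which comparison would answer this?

**Best answer**

People usually worry that a variant has fallen apart, but yours remains a soluble heterodimer.

More relevant is that your test protein binds something another component needs. With a limited common supply, one user can lower another's output just by being present. A fungus growing thickly, for instance, barely colours in response to a bacterial signal, possibly because too many cells divide it among themselves.

Here the supply is PCNA, and the output is Pol delta restoring the site by strand displacement. If you simply add your variant and watch that signal vanish, you could credit it with recognition it doesn't have.

Msh2-Msh6 in slight excess over PCNA nearly erases displacement even when it cannot bind mispairs. Its PCNA interaction does this, though competition remains unproven. So expect the polymerase-only product, identifiable by its slower, flap-bearing fragment, to disappear with either protein. The informative step is recovery. Run wild type, your variant and a known mispair-binding mutant, each with and without 5 pmol Rad27. Wild type restores mature product with Rad27, whereas the mispair-binding mutant fails to support that repair. Judge your variant by its gain in normal-sized fragments over its own nuclease-free lane.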